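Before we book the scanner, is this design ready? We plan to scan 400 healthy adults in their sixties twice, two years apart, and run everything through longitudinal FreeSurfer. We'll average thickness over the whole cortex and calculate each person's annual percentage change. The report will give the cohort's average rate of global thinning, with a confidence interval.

People often worry about inconsistent segmentation between visits, but longitudinal processing already limits that. What catches my eye is the merging of regions that age somewhat differently, since such merging removes true variation as well as error. In healthy cortex both shrink by similar fractions, so the mean is hardly better than a typical region at identifying who thins fastest. Over two years it would do that poorly.

Your report, however, concerns only the group average. Its precision depends on the total variance of the slopes, and reducing either true differences or error narrows the interval. Random error doesn't bias the average, and it is already included in the scatter that you will observe.

Go ahead and book. Report the mean annual change, take its standard error as the standard deviation divided by the square root of the sample size, and give the usual interval.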